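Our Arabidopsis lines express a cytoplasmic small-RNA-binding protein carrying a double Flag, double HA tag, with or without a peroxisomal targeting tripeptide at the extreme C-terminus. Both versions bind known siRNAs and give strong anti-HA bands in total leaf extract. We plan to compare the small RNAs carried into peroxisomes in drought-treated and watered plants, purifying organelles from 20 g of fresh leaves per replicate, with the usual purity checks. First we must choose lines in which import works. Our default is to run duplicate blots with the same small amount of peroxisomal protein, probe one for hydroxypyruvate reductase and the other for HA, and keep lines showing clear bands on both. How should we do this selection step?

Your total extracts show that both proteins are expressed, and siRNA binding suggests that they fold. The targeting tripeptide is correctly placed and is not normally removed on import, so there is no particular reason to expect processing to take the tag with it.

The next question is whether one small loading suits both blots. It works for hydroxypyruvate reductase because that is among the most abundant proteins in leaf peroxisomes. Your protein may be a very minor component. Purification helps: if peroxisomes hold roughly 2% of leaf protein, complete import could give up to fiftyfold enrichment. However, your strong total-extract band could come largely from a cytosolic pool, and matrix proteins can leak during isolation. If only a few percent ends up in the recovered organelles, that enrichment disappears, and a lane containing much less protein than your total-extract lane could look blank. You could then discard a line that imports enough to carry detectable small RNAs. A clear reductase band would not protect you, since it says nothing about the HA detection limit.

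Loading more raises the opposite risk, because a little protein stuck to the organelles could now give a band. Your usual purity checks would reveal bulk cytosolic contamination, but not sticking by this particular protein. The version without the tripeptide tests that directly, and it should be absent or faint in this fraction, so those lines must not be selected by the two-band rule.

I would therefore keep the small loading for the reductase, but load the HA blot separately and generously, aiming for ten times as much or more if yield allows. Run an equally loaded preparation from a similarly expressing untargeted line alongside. That leaves the matter of what to do if even the generous lane is nearly blank. Your experiment depends on small RNAs reaching the organelle, whereas the blot counts only the carrier still there at harvest. RNA might accumulate over time while the protein that brought it disappears.

Nothing in your setup would let you calculate how far those two measures diverge. Experimental evidence on such fusions, admittedly only a couple of them, indicates that an HA-tagged protein can be plentiful in leaves and deliver RNA well, yet hardly show in isolated peroxisomes. Degradation and export are suggested explanations, and neither is proven. You can check your own lines by saving part of each preparation for a small-RNA blot.

Make that blot the deciding test. Probe for an siRNA you know the protein binds, and keep targeted lines that accumulate it in peroxisomes across replicates while the untargeted line does not. Make sure the siRNA is present in both total extracts and that reductase recovery is comparable, so that an empty control lane means something. Lines passing this test should go into the drought comparison however faint their HA band is.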